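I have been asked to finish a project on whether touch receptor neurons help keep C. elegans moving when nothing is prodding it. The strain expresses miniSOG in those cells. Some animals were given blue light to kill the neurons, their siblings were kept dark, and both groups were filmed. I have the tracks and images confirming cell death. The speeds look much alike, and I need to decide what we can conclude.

Worms with miniSOG in their touch neurons can crawl poorly without ever being illuminated. My groups might therefore match because both are impaired, however many I track. Before calling the neurons dispensable, I will record dark carriers beside transgene-free worms of the same background, using undisturbed hermaphrodites on food, where the lethargy shows. I need carrier speed minus noncarrier speed, with a confidence interval accounting for plate and day. If carriers are already slow, my null settles nothing. Labs differ on this defect, so I must measure it in our line.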